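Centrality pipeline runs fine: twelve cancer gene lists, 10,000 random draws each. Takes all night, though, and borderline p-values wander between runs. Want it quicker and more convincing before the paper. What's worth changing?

Compute each centrality once, store it in an array, and have the draws simply index it with NumPy. An overnight run suggests you're recalculating inside the loop, and this should cut it to minutes. If you already cache, profile one list and move any slow graph calculations to igraph.

The wandering is sampling noise, about ±0.004 near p = 0.05 with 10,000 draws. Use 100,000 to a million, fix the seed, and calculate p as (b + 1)/(n + 1), where b counts draws at least as extreme.

To convince reviewers, match random genes on publication count, since cancer genes are heavily studied, and on degree when testing other centralities. Report effect sizes, apply Benjamini-Hochberg across all lists and measures, and repeat on a systematic network such as HuRI.

Also report 1,000 function-matched sets per list, since cancer genes concentrate in processes that may be central anyway. Genes carry several annotations, so start from random non-cancer sets and swap genes, keeping swaps that bring counts for a few dozen broad Gene Ontology processes closer to your list's.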